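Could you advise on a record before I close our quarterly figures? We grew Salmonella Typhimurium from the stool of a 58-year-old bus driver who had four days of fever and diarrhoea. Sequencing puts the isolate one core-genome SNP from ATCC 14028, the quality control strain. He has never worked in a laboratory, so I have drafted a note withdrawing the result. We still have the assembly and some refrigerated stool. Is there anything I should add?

Such matches arise through contamination, laboratory-acquired infection or ordinary infection, because descendants of ATCC 14028 circulate outside laboratories with core genomes indistinguishable from stocks. Keep him as a provisional case, source unresolved, unless independent evidence shows contamination.

Ask each laboratory that handled the stool whether and when it used that strain. Reculture the stool or, preferably, have a fresh specimen tested elsewhere. Search the assembly for engineered markers, indicating laboratory origin, and newly acquired natural plasmids or prophages, favouring outside circulation. Finding neither settles nothing. Ask him about food, animals and indirect laboratory contact.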